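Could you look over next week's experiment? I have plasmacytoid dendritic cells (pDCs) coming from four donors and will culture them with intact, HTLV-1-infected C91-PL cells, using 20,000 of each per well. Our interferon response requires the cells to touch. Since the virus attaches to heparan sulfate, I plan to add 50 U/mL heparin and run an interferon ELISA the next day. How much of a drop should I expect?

Expect a rise. These virions sit in a surface matrix that probably shields them from competition, while heparin's long chains may tether that matrix to pDCs. Evidence is limited, so titrate heparin against untreated wells from each donor.

Image contacts at 4–5 hours, dividing conjugates by the sum of conjugates and single cells of both types. Measure interferon at 20–24 hours. If both increase while heparin leaves a soluble TLR7 agonist's response unchanged, that supports increased adhesion. Assess transmission separately with reporter T cells, because it may not change.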